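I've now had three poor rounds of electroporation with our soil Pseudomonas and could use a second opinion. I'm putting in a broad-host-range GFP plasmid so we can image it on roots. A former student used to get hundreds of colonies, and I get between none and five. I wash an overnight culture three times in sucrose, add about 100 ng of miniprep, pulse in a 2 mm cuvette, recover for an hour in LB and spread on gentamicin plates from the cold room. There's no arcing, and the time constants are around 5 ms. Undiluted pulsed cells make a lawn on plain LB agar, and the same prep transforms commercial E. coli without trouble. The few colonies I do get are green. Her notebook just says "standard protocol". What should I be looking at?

I'd look first at selection being too harsh, then at restriction, then at cell numbers. Your pulse and plasmid both seem fine.

Freshly pulsed cells can die on gentamicin before expressing resistance. Split one pulse into one-hour and three-hour recoveries at 28 to 30 °C. Spread each on your current plates and on fresh, prewarmed ones at the lowest concentration that suppresses a no-DNA control, often 10 to 30 µg/ml. Check her LB recipe too, since less salt makes gentamicin more potent.

Soil isolates often restrict DNA from E. coli, and she may have used a different plasmid host. Miniprep one of your green colonies and compare equal amounts of both preps, checked on a gel. A large jump points to restriction, and you can keep using that prep.

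An undiluted lawn can hide 99% killing, so count dilutions before and after pulsing. Concentrate about 6 ml of culture into 100 µl of 300 mM sucrose at room temperature, and use 2.5 kV, 25 µF and 200 Ω. If survival is below roughly 10%, try 1.8 kV. Otherwise, try 500 ng and plate everything. Conjugation is the fallback if the plasmid is mobilisable.

You only need one good transformant for imaging, though. Restreak and freeze those you have, confirming the plasmid by PCR because pyoverdine also fluoresces green.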